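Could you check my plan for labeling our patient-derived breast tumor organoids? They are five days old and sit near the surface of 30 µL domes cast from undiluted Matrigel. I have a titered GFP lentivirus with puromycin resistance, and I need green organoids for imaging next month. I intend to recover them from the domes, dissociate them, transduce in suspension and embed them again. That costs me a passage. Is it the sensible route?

Yes, keep that plan. Your domes are undiluted Matrigel, which allows almost no lentiviral transduction once it has set. Adding vector to the medium would mostly waste it, even with organoids near the surface.

Recovery can be unnecessary when organoids were embedded in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. That composite lets vector reach most organoids after gelation, so judging it by pure Matrigel is misleading. Your gel contains no microgels, and the usual procedure applies.

1. Release the organoids in the cold, wash away the matrix and dissociate them gently.
2. Transduce in suspension at a few doses, keeping one aliquot free of vector.
3. Select with puromycin at a concentration that kills the vector-free cells, and allow the survivors to recover.
4. Embed the selected cells for imaging.
5. Check both the fraction of green organoids and the fraction of green cells within each, using untransduced cells to set the background.

The passage is worth the time, and selection will also give you more uniform labeling.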